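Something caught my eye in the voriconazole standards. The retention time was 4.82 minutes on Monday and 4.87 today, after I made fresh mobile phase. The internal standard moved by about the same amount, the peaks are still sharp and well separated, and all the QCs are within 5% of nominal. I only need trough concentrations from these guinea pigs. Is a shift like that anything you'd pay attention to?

No, I'd carry on with your troughs. A shift of 0.05 minutes is about 1%, which is normal with fresh mobile phase and usually reflects a tiny difference in organic content. The internal standard moved with it, and your peak shape and QCs show that the method is working.

Just check that both peaks still sit comfortably inside their integration windows, note the new batch in the run log, and quantify against today's standards.

I'd only look further if retention kept drifting within a run, fell outside your system suitability limits, or came with poorer separation or failing QCs. In that case, let the column equilibrate longer, check the pressure and fittings, and remake the mobile phase if it persists.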